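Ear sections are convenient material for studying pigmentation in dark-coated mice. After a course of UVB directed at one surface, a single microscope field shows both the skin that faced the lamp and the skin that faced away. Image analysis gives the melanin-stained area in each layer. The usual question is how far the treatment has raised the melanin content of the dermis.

The natural first move is to divide the exposed side by the shaded side, since they share an animal and a slide. This assumes that the shaded dermis stays as it was. In C57BL/6J mice, however, it can lose about as much melanin as the exposed dermis gains. From equal baselines, a rise by half and a fall by half produce a threefold ratio with no added pigment overall.

Take the baseline from matched sham-irradiated mice instead, staining and thresholding all sections together. Separate dermis from epidermis, express melanin area per millimeter of ear length, and average by animal. Then report three treated-to-sham ratios with confidence intervals: exposed dermis, shaded dermis and both added together. Always match the anatomical faces.

Speak of net accumulation only when the combined value rises. If the sides diverge around a steady total, the distribution has changed. Without shams, you can describe only asymmetry.

The decline is known from just one laboratory and may vary with strain or dose, so check whether your own shaded-side ratio falls below one.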